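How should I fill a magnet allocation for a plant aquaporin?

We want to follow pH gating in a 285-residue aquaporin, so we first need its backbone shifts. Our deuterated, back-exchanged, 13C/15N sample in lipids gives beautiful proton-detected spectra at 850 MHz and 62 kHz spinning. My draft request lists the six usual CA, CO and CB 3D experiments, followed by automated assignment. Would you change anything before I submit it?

Yes, add one complete linking pair now. Those six group carbons by amide peak, and with 285 residues even sharp amides overlap, so automation might assign just a quarter. If short tests show sufficient signal, add 4D (H)COCANH and (H)(CO)CACONH, which measure CO and CA together. Otherwise, add 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect neighboring nitrogens. Either can roughly double coverage, while further spectra tend to add little. The evidence is slim, so compare runs on subsets of your peak lists, then verify and extend by hand once gains flatten.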